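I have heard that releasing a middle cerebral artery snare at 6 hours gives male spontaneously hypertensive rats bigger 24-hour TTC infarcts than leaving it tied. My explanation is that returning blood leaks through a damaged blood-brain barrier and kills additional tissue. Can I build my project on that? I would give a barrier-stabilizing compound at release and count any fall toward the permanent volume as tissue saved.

Leakage is the likely cause, but treat it as a hypothesis. Incompletely corrected swelling or faster lesion maturation could also enlarge the reading without more tissue finally dying. The increase, to about 1.5 times the permanent volume, also varies between labs, so first check it by randomizing rats to 6-hour release or sham release, confirming reflow and measuring blind. If it appears, keep the permanent group and test your compound against vehicle rats also released at 6 hours. Claim saved tissue only if the benefit persists at 7 days or later.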